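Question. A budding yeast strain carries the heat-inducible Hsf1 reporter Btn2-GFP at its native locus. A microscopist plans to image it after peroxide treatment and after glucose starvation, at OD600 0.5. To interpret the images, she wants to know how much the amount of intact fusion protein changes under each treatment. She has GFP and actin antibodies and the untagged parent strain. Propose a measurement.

Model answer. Antibody cross-reaction is the usual concern, but the untagged parent will identify any unrelated bands.

Carrying one heat-responsive marker over to other stresses can be risky when it stands in for its regulator, since different inputs probably favor different target genes. Tagged Btn2 can show starvation and barely show peroxide, with synthetic HSE-lacZ behaving oppositely. Findings are inconsistent among laboratories, so a claim about Hsf1 would call for checking both types under each stress.

Here, though, the fusion stands in for nothing. Its abundance is the very quantity wanted, and an unchanged level would be a correct answer whatever Hsf1 was doing.

An ordinary immunoblot of this strain is therefore enough. Harvest treated cultures and matched mocks at the imaging times, in independent replicates. Quantify the full-length band within the linear range, normalize to actin, and report treated divided by mock.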